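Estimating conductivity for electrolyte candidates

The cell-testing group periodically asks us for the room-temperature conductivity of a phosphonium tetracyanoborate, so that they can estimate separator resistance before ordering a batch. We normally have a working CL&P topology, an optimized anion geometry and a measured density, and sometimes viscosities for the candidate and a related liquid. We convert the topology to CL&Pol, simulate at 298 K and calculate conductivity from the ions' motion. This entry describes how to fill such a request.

1. Replace any CHELPG anion charges with atomic dipole moment corrected Hirshfeld (ADCH) charges. Export the optimized anion's wavefunction, run the ADCH analysis in Multiwfn and take the corrected values. With Drude particles present, CHELPG can cluster the anions and slow both ions roughly four- to sevenfold. Your conductivity estimate would fall by the same factor, and a good candidate could be rejected. A working CL&P model does not rule this out.

2. Average the four carbons and the four nitrogens, and enforce q_B + 4q_C + 4q_N = −1. Equivalent atoms should behave alike. Do not scale the charges, because polarization will be explicit.

3. Edit the topology before generating Drude particles. This ensures that each core and its Drude add up to the ADCH value.

4. Scale Lennard-Jones well depths between cations and anions only, and read the generated pair coefficients to confirm it. If like-ion pairs are also scaled, expect low density and diffusion some ten to twenty times too fast.

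5. Compare the anion–anion radial distribution function from a short run with its nonpolarizable counterpart. Growing close contacts indicate aggregation.

6. Check both density and diffusion against experiment. Without diffusion data, check that the less viscous of the candidate and a related liquid diffuses faster. Choose a reference with a different anion, because trends between cations can survive faulty charges.

7. Resolve failures before production. For clustering with slow motion, rerun with only the anion charges changed, which isolates their effect. For low density with fast motion, revisit step 4.

8. Obtain each D as one sixth of the long-time slope of the mean squared displacement. Calculate σ = ne²(D₊ + D₋)/(k_B T), where n is the number of ion pairs per unit volume. Label this a Nernst–Einstein estimate, since it neglects correlated motion and usually runs high.

The charge recipe has support only for a narrow set of phosphonium salts at 298 K, so repeat the checks for every candidate.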